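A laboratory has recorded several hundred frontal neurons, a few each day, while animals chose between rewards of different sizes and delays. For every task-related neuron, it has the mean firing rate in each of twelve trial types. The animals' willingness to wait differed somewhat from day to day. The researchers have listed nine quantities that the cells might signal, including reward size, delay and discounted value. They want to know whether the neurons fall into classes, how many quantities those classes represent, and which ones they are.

**Question 1. How can the cell classes be matched to the candidates?**

Pool sessions with identical trial types and similar discounting, splitting bimodal groups and dropping outliers. Centre each response and candidate, and scale it to unit length. Add mirror images of the responses if either sign of coding is possible. Confirm that clusters exist by comparison with category-free simulations, because otherwise the variables will not describe classes.

Run spherical k-means over odd and even cluster counts to obtain partitions U. For each candidate subset, assign responses to the nearest signed variable by cosine similarity, giving V. Calculate adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

MI is mutual information, E[MI] is its chance expectation, and H is entropy. Average over pools, weighted by size, and jackknife the whole grid. Decide in advance how to treat two-cluster solutions, which mirroring alone can create.

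**Question 2. If AMI were highest with two variables, would that mean only two are encoded?**

No, because the peak tends to undercount. Discounted value correlates with reward size, so their clusters lie close together and can merge. The dot products between candidates reveal such pairs. Daily changes in patience probably broaden the clusters too, and the chance correction penalises extra variables, even real ones. The peak might show only half of the true number. Evidence for that size is thin, so doubling is not a valid correction.

**Question 3. How should the number be decided?**

Settle it separately, from prior evidence or by regression, adding variables while each explains at least another 5% of responses. Then use AMI to identify the best set of that size. Check how many variables the procedure recovers from simulations with known variables and the laboratory's own correlations, noise and daily drift. Report the best subset at every size and the variables that recur across pools.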